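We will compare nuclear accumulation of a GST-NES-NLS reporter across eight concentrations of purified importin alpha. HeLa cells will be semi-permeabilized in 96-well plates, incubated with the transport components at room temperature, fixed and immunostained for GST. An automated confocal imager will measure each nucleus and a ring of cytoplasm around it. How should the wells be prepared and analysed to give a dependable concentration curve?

The planned transport mix will contain 0.01% Triton X-100. In plain buffer, cytoplasmic background can brighten the measurement ring, depress nuclear-to-ring ratios and obscure weak import. Trace Triton lowers this background while nuclei still accumulate cargo and exclude antibodies.

1. **Confirm the benefit.** Pilot wells will receive no blocker, 1% BSA (10 mg/mL) or 0.01% Triton during loading, with 1 µM cargo for 60 minutes. Each condition will have matching no-cargo wells.

2. **Read the compartments separately.** We will define nuclei with a DNA stain and use fixed, unsaturated imaging settings. Success requires ring intensity to fall while nuclear intensity holds. A better ratio alone will not qualify, and the ring need not fall to zero.

3. **Test antibody exclusion.** After the full incubation, separate wells will be fixed and stained for PARP with no detergent in any staining or plate-washer buffer. Nuclei should stay unstained after 0.01% Triton and stain after 0.25%.

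4. **Test the barrier at cargo size.** Unfixed wells will receive a fluorescent, cargo-sized dextran after incubation with or without Triton. Nuclei should exclude it.

5. **Settle the mix.** If dextran enters only with Triton, we will lower the dose and retest, or use 1% BSA, which is slightly less effective by eye. If background is already negligible or Triton fails to reduce it, we will omit detergent.

6. **Build the curve.** All concentrations will share the chosen mix and the usual permeabilization for GST staining. We will subtract no-cargo readings, take well medians and plot nuclear and ring intensities against importin concentration across independent plates. We will report relative accumulation, since Triton cannot be assumed to leave absolute rates unchanged.

Once the pilot shows dimmer rings, preserved nuclear signal and intact barriers, the full series will proceed with 0.01% Triton in every transport well.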